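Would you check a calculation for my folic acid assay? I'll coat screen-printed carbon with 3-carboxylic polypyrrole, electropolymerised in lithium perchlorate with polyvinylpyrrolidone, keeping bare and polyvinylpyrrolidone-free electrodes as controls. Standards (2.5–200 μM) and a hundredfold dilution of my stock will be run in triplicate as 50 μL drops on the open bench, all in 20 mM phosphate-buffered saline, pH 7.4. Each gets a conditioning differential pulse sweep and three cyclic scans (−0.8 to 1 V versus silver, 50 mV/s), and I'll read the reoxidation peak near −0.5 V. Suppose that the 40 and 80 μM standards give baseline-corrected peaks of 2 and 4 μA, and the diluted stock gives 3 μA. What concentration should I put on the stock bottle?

The two standards give a slope of (4 − 2) μA divided by (80 − 40) μM, or 0.05 μA per μM, with a zero intercept. A 3 μA peak therefore corresponds to 60 μM in the diluted sample. This is an interpolation between nearby standards, so modest curvature elsewhere in the calibration range would have little effect.

Dissolved oxygen deserves consideration because an air-saturated drop contains roughly 250 μM, several times the folic acid concentration. It can be reduced towards −0.8 V, shifting the background, and might consume some reduced folic acid before reoxidation. To bias the result, however, it would have to affect the sample differently from the standards. Both are 50 μL drops of the same buffer, exposed to the same air and given the same sweeps, and the hundredfold dilution largely erases any difference in the stock's oxygen content or solvent. Baseline correction handles the broad background, while any loss of reduced product is already included in the calibration. A 10% error would require a sample-specific shift of 0.3 μA, and nothing here suggests one. Deaeration is therefore unnecessary for this calculation.

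With the standards and sample read on the same electrode formulation, the stock concentration is 60 μM × 100 = 6,000 μM. The bottle should be labelled 6.0 mM folic acid, equivalent to about 2.65 mg/mL using a molar mass of 441.4 g/mol.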